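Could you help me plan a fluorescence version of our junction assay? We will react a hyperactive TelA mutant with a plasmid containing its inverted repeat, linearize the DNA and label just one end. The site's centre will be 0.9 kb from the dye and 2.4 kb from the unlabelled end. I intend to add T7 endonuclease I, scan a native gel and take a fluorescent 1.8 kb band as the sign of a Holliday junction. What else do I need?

Look for a fluorescent 0.9 kb band too, because it may be your main product. This nuclease can reduce junctions from such mutants mostly to individual arms, so a real junction might give very little at 1.8 kb.

Your scanner can see the 0.9 kb arm and the two-arm products at 1.8 and 3.3 kb. Stain the gel afterwards to reveal the unlabelled 2.4 kb arm and 4.8 kb product.

Isolate each slow band first, or unreacted DNA will cover the 3.3 kb position. Give each 3 units of nuclease for 2 to 10 minutes at 30 °C. Load a mock-digested portion and nuclease-treated linear substrate next to it. Verify also that your mutant does not carry out normal telomere resolution, which would put dye at 0.9 kb without any nuclease. Track down any arm-sized signal in these controls before interpreting the digest.

If the controls are clean, the linear substrate stays whole and the slow band turns into 0.9 kb signal, score it as a junction and leave its pairing orientation unassigned.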